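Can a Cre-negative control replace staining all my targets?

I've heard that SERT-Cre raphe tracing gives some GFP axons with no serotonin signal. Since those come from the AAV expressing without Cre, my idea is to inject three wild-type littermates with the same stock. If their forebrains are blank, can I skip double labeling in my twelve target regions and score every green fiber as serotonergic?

No. Your shortcut assumes that leak is the only source of those axons. Expression without Cre does occur and probably contributes, but some may be serotonin axons that stain faintly. Cre could also be active in unintended neurons, which a mouse without Cre can never reveal.

The littermates are still useful. Match dose, site, survival and staining as well as stock, add fluorescent beads to verify placement, and examine the raphe, tract and targets. Consistently local or absent labeling makes leak unlikely in distant fields. Any marker-negative axons in your SERT-Cre animals would then point to weak staining or off-target Cre.

To establish identity, label each target for GFP plus SERT or serotonin. Take high-resolution confocal stacks and require the marker to run along the green fiber through consecutive planes, with nearby serotonin axons stained at the same depth. List fibers showing only GFP as unconfirmed. Run the double labeling in all twelve regions, and keep those whose axons pass on your serotonergic map.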